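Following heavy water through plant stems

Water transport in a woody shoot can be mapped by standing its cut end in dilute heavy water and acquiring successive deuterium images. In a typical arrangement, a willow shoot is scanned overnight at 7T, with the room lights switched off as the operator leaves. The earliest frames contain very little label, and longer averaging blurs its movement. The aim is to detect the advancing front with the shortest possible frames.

Frame length depends on noise, and an unlit room may still supply some. Ordinary controls can leave lighting electronics energised and emitting near 46 MHz. Such interference is common to lit and unlit recordings, so revealing it requires a reference with the circuit isolated at its breaker.

Have facilities staff label the breaker, which may be in the technical room, and approve its use with all safety services still available. Place a phantom in the coil and close the shielded door. With the transmitter idle and receiver settings unchanged, record noise with the room lit, normally switched off and isolated. Repeat the series, inspecting each channel's spectrum and standard deviation and any covariance between channels.

If a state has R times the isolated standard deviation, frames must be R² times longer for equal SNR. Unless normal switching matches isolation, leave the breaker off for the whole run and its calibrations.

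The precaution rests on one installation's experience. Measure its value locally, and again after any lighting alteration.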